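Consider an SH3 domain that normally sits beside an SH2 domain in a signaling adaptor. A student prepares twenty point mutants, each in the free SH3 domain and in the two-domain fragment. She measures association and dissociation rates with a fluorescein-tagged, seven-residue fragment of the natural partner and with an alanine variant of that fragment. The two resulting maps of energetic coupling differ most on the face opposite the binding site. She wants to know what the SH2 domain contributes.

It is tempting to trace a pathway through the residues that differ most. Coupling, however, is a property of the entire complex, peptide and dye included. With a longer ligand, strong distal couplings may fade and the two maps may converge, even though affinity hardly changes. Finding the same couplings at a second peptide position does not exclude this.

The student should therefore repeat her cycles in both proteins with a natively extended peptide carrying the same substitution. She obtains each Kd as koff/kon, pairing phases from the same conformation, and calculates

coupling = RT ln[(Kp × Kl)/(Kw × Kpl)].

The subscripts denote the protein mutant, ligand mutant, wild-type pair and double mutant. Negative values indicate a greater than additive loss of binding.

For each ligand, she subtracts the free-domain coupling from the two-domain coupling and propagates replicate errors. Differences under roughly 0.2–0.3 kcal/mol are unconvincing. Those surviving extension support an SH2 effect across both ligands, and the others are reported as ligand-specific. How widely length matters is poorly known, so she cannot predict the outcome.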